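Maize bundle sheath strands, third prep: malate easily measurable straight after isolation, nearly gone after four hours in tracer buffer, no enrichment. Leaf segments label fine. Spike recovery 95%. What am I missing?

Most likely the malate is leaking out or being consumed, and the strands can't replace it. In maize, malate is made in the mesophyll by PEP carboxylase and malate dehydrogenase, then delivered to the bundle sheath for decarboxylation. Isolation removes that supply and leaves open plasmodesmata through which small metabolites escape. Assuming your tracer is bicarbonate or CO2, even healthy strands should put very little label into malate. Leaf segments have both cell types, and your recovery argues against an extraction problem.

On the next prep, sample strands and medium separately at 0, 10, 30 and 60 minutes. Malate appearing in the medium means leakage, while a fall in the combined total means consumption. If you saved any spent buffer, run that first. Also measure label in 3-phosphoglycerate and sugar phosphates, which are the right readout for bicarbonate fixation in these cells.

To follow malate metabolism, supply it directly. I'd start with 5 mM uniformly labeled malate in about 0.3 M sorbitol with HEPES near pH 8 and a few millimolar magnesium, under good light. Use the strands immediately, sample over 2 to 20 minutes, and collect by rapid filtration into liquid nitrogen. Look for labeled pyruvate, including in the medium, and labeled 3-phosphoglycerate. A few millimolar aspartate and 3-phosphoglycerate can stimulate decarboxylation, though the latter dilutes your label, so give it separate tubes.

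The remaining concern is that the strands are dying, since four hours is long for this preparation. Compare light-dependent bicarbonate fixation in fresh and aged strands, with ribose 5-phosphate added to support it. If even fresh ones are inactive, shorten the blending or digestion and keep the washes cold. This becomes the leading explanation if you were already feeding labeled malate and nothing downstream labels.

If your real question is where malate is made, pulse leaf segments for 10 to 60 seconds and chase, separating the tissues only afterward, since strands that lose their malate could lose any they make too. Malate moves within seconds, so freeze first, then grind and sieve under liquid nitrogen to enrich each cell type. Alternatively, run mesophyll protoplasts with pyruvate and labeled bicarbonate alongside fresh strands.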